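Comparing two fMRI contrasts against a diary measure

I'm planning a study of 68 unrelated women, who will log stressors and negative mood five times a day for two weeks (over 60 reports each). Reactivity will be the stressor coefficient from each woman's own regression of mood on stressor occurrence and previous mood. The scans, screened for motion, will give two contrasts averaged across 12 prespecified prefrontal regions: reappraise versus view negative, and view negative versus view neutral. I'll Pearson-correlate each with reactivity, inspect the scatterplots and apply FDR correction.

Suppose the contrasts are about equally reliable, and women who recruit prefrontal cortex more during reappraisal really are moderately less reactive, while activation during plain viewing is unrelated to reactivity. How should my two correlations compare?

Let's start with what each woman contributes: one mood slope and two brain contrasts. We might worry that collapsing her diary into a slope ignores nesting and unequal precision. But the correlation uses 68 independent women, so we aren't counting repeated reports as extra participants. Women with few stressors will have noisier slopes, but to manufacture an association, their errors would have to track prefrontal activation or produce influential outliers. We have little reason to expect the first, and the scatterplots should expose the second. Slope noise will mainly weaken the correlation.

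We should also notice that view negative enters the contrasts with opposite signs, so its measurement noise can make them negatively correlated. That affects how we compare them, but it won't link either to a separately collected diary.

So we should expect a negative correlation for reappraise versus view negative, and one near zero for view negative versus view neutral. As a rough illustration, a true value of −0.4 might appear as −0.3, with sampling uncertainty of about ±0.23, so surviving FDR correction is plausible but not assured. To claim that the correlations differ, we should compare them directly with Williams's test for dependent correlations, which will have modest power at this sample size.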